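Can a cell look healthy and still be changed by the way we watch it? Cell biologists mark the lipid PI3P with a fluorescent protein that binds it. But bound lipid is unavailable for its usual work, and the cell's central recycling compartment scatters. Cargo still leaves at the normal rate, so little seems amiss.

Electrophysiologists open a neuron to a pipette to record from it. At some cortical connections, responses then nearly double within half an hour, possibly because something that restrains transmitter release washes away. In both cases, what gets reported as natural behaviour belongs partly to the method. Keep that in mind for this plan.

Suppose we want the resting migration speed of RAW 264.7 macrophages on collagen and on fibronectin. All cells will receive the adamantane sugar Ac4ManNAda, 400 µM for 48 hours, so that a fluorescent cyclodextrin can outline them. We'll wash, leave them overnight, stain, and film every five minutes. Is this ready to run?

The sugar is our lipid probe or pipette, and the crawling machinery is the working structure exposed to it. Since every dish is labelled, no comparison would reveal a shift. And in these cells labelling happens to increase migration, so expect our "resting" speed to be too high.

The tag is not inert. Before any cyclodextrin arrives, CD11b rises, and CD86 and F-actin climb about as far as with bacterial lipopolysaccharide. A nitric oxide test will miss this, and a night's rest won't clear it, because CD86 stays raised for at least two days.

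So take resting speeds from unlabelled cells under phase contrast. Before using the label, compare speed and markers after vehicle, full reagent, amantadine at up to 800 µM, and the untagged sugar ManNAc at five times that dose. A response to amantadine but not ManNAc would point to adamantane, the probable culprit.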